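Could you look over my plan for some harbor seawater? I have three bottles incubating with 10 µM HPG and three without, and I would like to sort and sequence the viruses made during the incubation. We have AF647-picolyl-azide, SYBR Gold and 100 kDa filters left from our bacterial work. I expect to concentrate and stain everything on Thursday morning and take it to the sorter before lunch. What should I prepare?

A quick stain could tell you that few new viruses were made when they were simply too dim to see. Virions lie near the sorter's detection limit, so the 30-minute click reaction that serves for bacteria can leave them in the noise. Move your booking to allow a six-hour, oxygen-free reaction with very dilute dye, which can both brighten particles and lower background.

1. Finish the incubation. Five days is reasonable for coastal water.
2. Concentrate every bottle and wash three times on your 100 kDa filters with 0.02 µm-filtered PBS.
3. Bubble all buffers and reagents with argon. This preserves catalytic Cu(I) and should limit DNA damage.
4. Add fresh cocktail to reach about 250 µL containing 0.5 mM CuSO₄, 2.5 mM THPTA, 25 mM aminoguanidine, 25 mM sodium ascorbate and only 0.1 µM AF647-picolyl-azide.
5. Leave it for six hours in the dark at room temperature, capped with little headspace.
6. Wash on 100 kDa filters, counterstain with SYBR Gold, keep at 4 °C and sort within 12 hours.
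7. Gate AF647 against side scatter. Set the threshold with no-HPG samples clicked for the same six hours, which also reveal overlapping chlorophyll fluorescence.
8. Collect around 100,000 particles, lyse them by liquid nitrogen freezing and alkaline treatment, and use multiple displacement amplification before sequencing.

Six hours is a starting point and has not been optimized. Since this water is new to you, give portions of both labeled and control concentrates 30 minutes too. Compare separation at fixed instrument settings, check sorted particles for both stains by microscopy, and compare viral contigs at equal particle numbers and sequencing depth. Adopt the shorter time only if it resolves the labeled population adequately.

Expect amplifiable DNA, though not necessarily intact genomes. RNA viruses and genomes under 10 kb will be hard to recover.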